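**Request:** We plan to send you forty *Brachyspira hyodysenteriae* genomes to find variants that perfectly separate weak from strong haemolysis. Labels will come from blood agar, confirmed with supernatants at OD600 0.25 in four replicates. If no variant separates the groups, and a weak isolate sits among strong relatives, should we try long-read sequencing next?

**Reply:** We would first revisit the labels, since your diverse isolates all get one broth condition. Candidates whose best range lies elsewhere come out looking poor. Some RNA polymerases, for example, seem feeble in the customary alkaline buffer but work well in mild acid. Your harvest density could likewise disguise a strong isolate, and just one in the weak group can destroy perfect separation.

For reasons still unknown, this species includes isolates that are weak on plates and at 0.25 but fully haemolytic around 0.55. Retest the outlier at both densities, alongside a strong reference and a member of the weak lineage. If it catches up, relabel it as strong and density dependent, and we will run the analysis with and without it. If it stays clearly low and its activity isn't rising, keep it as weak.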